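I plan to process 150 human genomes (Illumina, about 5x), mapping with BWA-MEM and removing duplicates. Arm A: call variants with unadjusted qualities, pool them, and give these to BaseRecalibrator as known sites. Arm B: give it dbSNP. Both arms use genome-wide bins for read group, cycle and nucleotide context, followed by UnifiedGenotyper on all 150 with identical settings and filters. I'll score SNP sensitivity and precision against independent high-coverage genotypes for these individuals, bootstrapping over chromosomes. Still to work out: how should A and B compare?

The arms should perform almost identically, since known sites serve only to stop real variants being counted as sequencing errors.

Arm A could suffer if 5x calling left enough variants unmasked to inflate the error estimates. However, pooling 150 people recovers nearly all common variants, which account for most of each person's differences from the reference. Even tens of thousands of missed heterozygous sites per genome add only roughly 10⁻⁵ mismatches per base, against error rates near 10⁻³, and dbSNP misses rare variants too. False calls mask only a tiny share of the errors in these genome-wide bins.

The expectation holds: SNP sensitivity and precision should be practically the same in A and B.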